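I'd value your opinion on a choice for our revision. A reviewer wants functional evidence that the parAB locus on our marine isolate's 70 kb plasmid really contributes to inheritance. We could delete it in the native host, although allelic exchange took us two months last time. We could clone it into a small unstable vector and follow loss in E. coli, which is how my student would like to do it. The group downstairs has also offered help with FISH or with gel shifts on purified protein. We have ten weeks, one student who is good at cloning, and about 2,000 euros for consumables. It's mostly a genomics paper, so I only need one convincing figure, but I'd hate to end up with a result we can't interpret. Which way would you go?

I'd go with your student's plan, provided the isolate is a proteobacterium, ideally a gammaproteobacterium. Stabilising an unstable vector is standard evidence and should fit within six weeks and your budget. The catch is that a negative result could simply mean the locus doesn't work in E. coli.

Use a mini-F lacking sopABC, since a high-copy vector would hide the effect. Compare empty vector, the whole locus with its promoter and likely parS sites, and a version with an in-frame parA deletion. Include a few hundred bases on both sides, as parS could lie at either end. The same vector carrying sopABC is your positive control, so request both vectors now.

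If the locus is type IA, ParB may spread from parS and silence vector genes, also giving a false negative. Flank the insert with lac operators so that bound LacI can block spreading, put lacIq on the backbone to supply enough repressor, and omit IPTG. Not every locus will need this, so test yours and the empty vector with and without lacIq.

Passage four independent cultures of each without selection, diluting a thousandfold daily for five days, and patch 100 colonies per time point. Those retention curves are your figure, ideally with qPCR showing similar copy numbers. Word the claim as showing that the locus stabilises a heterologous replicon.

Start the native deletion in week one as insurance, because two months won't fit after a failed pilot. Make it the priority if the isolate is distant from E. coli or the reviewer explicitly demands native evidence, and mark the plasmid so that you can select it and score loss. I'd decline FISH and gel shifts, since neither localisation nor binding demonstrates better inheritance.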